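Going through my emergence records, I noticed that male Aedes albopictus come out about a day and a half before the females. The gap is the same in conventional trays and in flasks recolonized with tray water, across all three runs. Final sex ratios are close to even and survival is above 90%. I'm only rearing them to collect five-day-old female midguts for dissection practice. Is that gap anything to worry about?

That gap is normal. Male Aedes albopictus develop faster and usually emerge a day or two before females, which is called protandry. The same gap in both rearing conditions, with even sex ratios and survival above 90%, points to healthy rearing, so there's nothing to change.

It only matters for timing your dissections, because you should count age from female emergence:

1. Move pupae into a cup in an emergence cage, then shift the cup to a fresh, dated cage every 24 hours so each cohort has a known age.
2. Expect the first cage to be mostly male, and keep collecting from the later pupae, which will supply most of your females. Female pupae are also larger, if you want to enrich for them.
3. Keep the adults on 10% sucrose until day five. The males can stay, since mating won't matter for practice.
4. Swap the sugar for water the night before dissecting, so a swollen crop doesn't get in your way.

On the day, chill the adults and pick out the females by their sparsely haired antennae, as the males' are bushy. The early males are handy for getting used to the forceps while you wait, though their midguts are smaller.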